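When does a positive signal hide a broken part? Bacteria lacking their receptor for the iron-carrying protein transferrin can still grow on it when the plate contains little iron chelator. Some iron probably comes loose and enters through another transporter, so the receptor looks unnecessary.

Likewise, a fragment of the protein Alix grips its partner, Gag, at two sites. A mutation can destroy one grip while the other keeps a binding test positive. Both tests record success without recording its source.

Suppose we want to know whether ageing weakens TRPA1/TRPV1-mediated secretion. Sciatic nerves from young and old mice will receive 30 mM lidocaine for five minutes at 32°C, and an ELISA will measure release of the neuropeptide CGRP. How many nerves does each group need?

The ELISA is equally blind to origins, so a second source could cover for a failing one. The channels correspond to the receptor or the broken grip, and at 30 mM a channel-independent release, partly driven by internal calcium stores, covers for them. Wild-type output also falls, so that even double knockouts resemble controls. However many nerves we used, an age effect could be missed.

Change to 10 mM, where losing either channel removes over 90% of release. Dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL, confirm pH 7.4 and stimulate each nerve once. Start from about eight nerves per group, and allow more for a partial defect, using the variability measured at 10 mM.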